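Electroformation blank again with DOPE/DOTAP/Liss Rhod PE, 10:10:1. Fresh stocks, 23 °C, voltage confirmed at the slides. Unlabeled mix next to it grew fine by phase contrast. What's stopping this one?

My best bet is that 23 °C is too warm for this dye loading. At 10:10:1 molar, Liss Rhod PE is nearly 5 mol%. Unlabeled DOPE/DOTAP stays lamellar, but that much dye promotes connections between bilayers from about room temperature upward, which probably stops them separating.

First, check the labeled chamber by phase contrast if you have only used fluorescence. If vesicles are there, check the rhodamine filters and focus above the glowing film, which can drown out the rings.

If it really is empty, swell a fresh film for three hours with the chamber near 3 °C, where the mix is lamellar, alongside a 23 °C control. Step the voltage up in further cold runs if needed, since a stronger field alone is unlikely to help. Once formed, the GUVs can be imaged at room temperature.

If the dye is only for imaging, simply try 0.1 to 0.2 mol%, about 10:10:0.02 to 10:10:0.04, which may not need cooling.

If cooling fails, check the actual chamber temperature, then run 0, 0.2, 1 and 5 mol% together, keeping total lipid and solvent the same. Failure only at the high end points to loading. If even 0.2% fails, suspect the dye's solvent or a patchy film. Dry the mixture down, redissolve in chloroform, spread about 10 µL at 1 mg/mL and leave under vacuum for an hour. Swap slides with the control too, to expose worn ITO.

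Another fallback at the full 5% is gel-assisted swelling. Dry a thin coat of 5% PVA on glass at 50 °C, spread and dry the lipid, then swell in sucrose for 30 to 60 minutes, preferably cold. Replacing a quarter to half of the DOPE with DOPC should also help, at some cost in fusogenicity.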